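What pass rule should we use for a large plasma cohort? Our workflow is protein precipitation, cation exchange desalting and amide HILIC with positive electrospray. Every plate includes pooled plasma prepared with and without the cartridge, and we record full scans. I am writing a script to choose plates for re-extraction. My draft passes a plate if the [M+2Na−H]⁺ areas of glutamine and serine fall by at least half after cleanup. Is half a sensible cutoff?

Best answer: That rule could reject your good plates whatever decrease you require. Adduct area scales roughly as recovery × ionization efficiency × adduct fraction. Sodium suppresses ionization as well as forming adducts, so removing over 90% of it can increase these areas for polar amino acids eluting after it. The likely reason is that suppression was limiting them more than sodium supply. Expect decreases only for early, less polar compounds such as leucine and phenylalanine.

Base the rule on the sodium formate cluster at m/z 226.95 instead. Compare its area between the paired pools, and set the cutoff from preparations you have validated. Use the same trace to see whether glutamine and serine follow the band. Track their absolute protonated and adduct areas separately.

Evidence for this pattern is limited, so confirm it before fixing limits. Infuse labelled analytes after the column while injecting both pools and a solvent blank. Plot 100 × (extract signal / blank signal) − 100 for each ion. Less negative values after cleanup, at the analyte's retention time, indicate relieved suppression.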